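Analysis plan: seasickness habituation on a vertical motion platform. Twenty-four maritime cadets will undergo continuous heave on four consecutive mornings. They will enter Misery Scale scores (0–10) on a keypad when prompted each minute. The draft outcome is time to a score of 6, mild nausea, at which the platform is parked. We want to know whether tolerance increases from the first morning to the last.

The endpoint will be changed to the first score of 5 or more, because vomiting in the enclosed cabin is unacceptable. Although retching is scored 9, it can follow a 6 within 30 seconds. Keeping the draft endpoint would mean preparing for about a quarter of the cadets, or six people, to retch or vomit at some point, and arranging consent and cleaning accordingly.

Cadets will announce every change over an open microphone, since the entire escalation could fall between keypad prompts. Operators may not prolong a run because scores have flattened or because the cadet coped the previous day. A plateau can end abruptly, and accumulation models that settle towards a steady level cannot anticipate this.

The planning fraction rests on sparse evidence from horizontal motion, and stopping at 5 has not been shown to prevent vomiting. We will therefore pilot the rule under heave, log symptoms through recovery, and report events per cadet and per run. Any event will lower the cutoff to 4. An uneventful pilot of n cadets will be reported as compatible with a risk of up to about 3/n.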